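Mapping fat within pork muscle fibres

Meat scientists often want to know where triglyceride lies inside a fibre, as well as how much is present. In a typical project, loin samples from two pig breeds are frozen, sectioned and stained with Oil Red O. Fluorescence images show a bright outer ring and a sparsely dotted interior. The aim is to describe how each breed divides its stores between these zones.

The ring may partly reflect the dye. Oil Red O tends to move apparent lipid towards the fibre boundary, perhaps by staining membranes while its background obscures droplets. Neat, repeatable staining offers no protection.

Before describing storage, treat adjacent sections with BODIPY 493/503. For each dye, divide the stained area within 5 µm of the membrane by the fibre's total stained area, then repeat at 2 µm. A smaller share with BODIPY suggests that the ring was exaggerated. Support for this precaution is slim and comes from human muscle, so settle disagreements by electron microscopy.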